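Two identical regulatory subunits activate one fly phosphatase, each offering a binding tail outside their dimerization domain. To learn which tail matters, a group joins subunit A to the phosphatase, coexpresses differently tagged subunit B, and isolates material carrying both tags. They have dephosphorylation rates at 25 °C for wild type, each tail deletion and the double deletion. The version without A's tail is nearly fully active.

Measure every construct's mass by size exclusion with multiangle light scattering, at 25 °C in reaction buffer, before assigning either tail a role. Use early, stoichiometric fractions from the second column, freshly gel-filtered in the cold.

The reason follows from how the rate arises. Retained tail-dependent activity is

R = (mutant − double deletion)/(wild type − double deletion).

If A's tail helps hold the assembly together through the phosphatase, deleting it lets some fraction f separate after purification. Released B forms wild-type dimers, which may stimulate the phosphatase left behind. With stable reference constructs, approximately

R = (1 − f) × R(intact) + f × R(separated).

The question concerns R(intact), but one rate cannot determine three unknowns. A high R fits either a dispensable tail or extensive separation with rescue. Showing that f is near zero removes the ambiguity.

Therefore, accept only constructs giving one species of the predicted mass, without free dimer or double-sized assemblies, and report the others as mixtures. Separation alone does not establish rescue, so test its plausibility by titrating B dimers into the double deletion.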